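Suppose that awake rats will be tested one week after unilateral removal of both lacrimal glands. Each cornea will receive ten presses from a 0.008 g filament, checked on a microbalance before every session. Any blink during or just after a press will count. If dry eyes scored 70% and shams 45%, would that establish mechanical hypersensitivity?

Drifting filament force is the obvious concern, but the balance checks cover it. Less obviously, "during or just after" joins two responses, and a sum conceals components that move oppositely. Antibiotic-treated bacteria can likewise shift their spectra in contrary directions and look unaffected on average.

Here the components are pressure blinks and release blinks. Evidence is limited, but at one week the former can decline while the latter more than compensate. That 70% could comprise two pressure responses and five release-only responses in ten, giving a sensitivity of just 20%. Shams seldom blink on release, so the conclusion would be backwards.

The claim therefore requires separate scoring. On video, count closures beginning between contact and removal for the sensitivity score. Record new closures after removal separately, provisionally allowing half a second. Report pressure, release-only and combined percentages, and judge hypersensitivity by the first.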